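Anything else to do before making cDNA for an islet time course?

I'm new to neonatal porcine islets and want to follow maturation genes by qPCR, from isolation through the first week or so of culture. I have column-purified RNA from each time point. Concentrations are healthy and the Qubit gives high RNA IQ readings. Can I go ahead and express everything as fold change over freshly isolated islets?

Best answer: Hold off until you have seen the RNA separated by size. Your proposed calibrator is the sample most likely to be ruined. For the day of isolation and the day after, assume an RNA integrity number (RIN) of only 2 or 3 unless a trace says otherwise. The likely culprit is RNase from acinar cells, which mostly vanish by day 3. As the RNA improves, genes can appear to switch on.

A high IQ doesn't settle this. It comes from dye binding and can look respectable for RNA that barely amplifies. Here is what I would do.

1. Write down how much acinar tissue each harvest contained.
2. Get a RIN for every tube from a Bioanalyzer or TapeStation. With neither available, run a denaturing gel and look for crisp, unsmeared 28S and 18S bands.
3. Compare only groups whose quality is both adequate and alike. The usual guide is that 7 and up is good, 5 to 7 calls for care, and under 5 is poor.
4. If you hope to use just the Qubit later, collect IQ, RIN and housekeeping Ct on the same tubes, from excellent to awful. The warning about IQ rests on little data and may not apply to cleaner tissues, but only bad RNA can reveal whether it catches bad RNA.
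5. Load equal RNA and graph raw housekeeping Ct against RIN to see whether your threshold holds. Coming up d cycles late means (1 + E)^d times less usable template, where E is efficiency as a fraction. At perfect efficiency, three cycles is eightfold. Your targets may suffer different losses, so delta Ct won't necessarily cancel it.
6. Drop or replace failures, moving your calibrator to about day 3 if needed. If you must keep earlier points, use short amplicons and call them exploratory.

When you write up, show RIN per time point and what you dropped. If IQ is all you have, say that integrity wasn't confirmed.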